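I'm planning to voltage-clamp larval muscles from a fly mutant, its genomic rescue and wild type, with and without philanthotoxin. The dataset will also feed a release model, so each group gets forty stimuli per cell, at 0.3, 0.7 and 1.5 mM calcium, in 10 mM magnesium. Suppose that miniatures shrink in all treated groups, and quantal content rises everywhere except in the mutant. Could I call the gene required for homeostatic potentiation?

The usual objection would be a background mutation, which your rescue would answer.

A missing response under a common protocol does raise another thought, since a mutant may simply work best somewhere the protocol never goes. At this synapse, some mutants show no potentiation at 0.3–0.5 mM calcium but compensate at the physiological 1.5 mM, so a low-calcium assay exaggerates their importance.

That error depends on sampling only the unfavourable end of the range. Your series already runs from low to physiological calcium, and the mutant would have failed at every level while the controls succeeded.

So yes, take the result at face value. Compare treated and untreated quantal content within each genotype and concentration, and report that the gene is required across 0.3–1.5 mM, without assigning it to a particular stage.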